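When detergent releases no extra activity from liposomes, it is easy to conclude that they enclosed no enzyme. In freeze-dried echogenic liposomes, however, the enzyme tPA cleaves small peptides while still shielded from proteins. The intact sample is already active, and encapsulation reads low.

Similarly, mutating a mycobacterial protein's export signal can stop its release into the medium yet leave it extractable from the surface. The reason is unresolved, but subtracting this control erases real signal. These cases share an error of inference: blocking one route is taken to block them all.

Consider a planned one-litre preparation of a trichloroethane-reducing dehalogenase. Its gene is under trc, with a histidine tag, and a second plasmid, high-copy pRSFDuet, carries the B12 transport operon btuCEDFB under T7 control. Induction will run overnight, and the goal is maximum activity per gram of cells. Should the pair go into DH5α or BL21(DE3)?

The choice seems forced only if losing the intended route to expression means losing all expression. Minor routes often remain, and abundance enlarges their contribution. Here the lack of T7 polymerase in DH5α is the apparent barrier, like the membrane or the mutated signal, and background transcription from many copies may bypass it. Rejecting DH5α would therefore rest on too low an estimate of its B12 supply.

Choose DH5α with both plasmids. The helper can roughly double cobalt loading and activity there, although the mechanism is unconfirmed. Separately, this host can give severalfold more activity than BL21(DE3) with identical plasmids. Supply 1 µM hydroxocobalamin, then induce anoxically at 15 °C with iron, cysteine and 1 mM IPTG. Because the ranking rests on one enzyme, compare both hosts, and helper against empty vector, before growing the litre.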